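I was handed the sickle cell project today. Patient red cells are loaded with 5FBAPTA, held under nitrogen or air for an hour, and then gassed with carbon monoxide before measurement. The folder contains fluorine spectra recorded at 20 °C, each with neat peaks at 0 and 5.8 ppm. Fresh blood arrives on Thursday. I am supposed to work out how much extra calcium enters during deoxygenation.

My first question is whether those peaks contain all the chelator. With so much hemoglobin around, I doubt it. Some calcium complex seems to stick to protein and lose its visible peak at 20 °C. I cannot assume that the loss cancels in a ratio, because it comes from the calcium-carrying side. I could be missing a third of the chelated calcium, so I will label the old bound fractions as probable lower bounds.

On Thursday I need initial and one-hour samples under both gases. I will wash away external calcium and leaked chelator before freeze-thawing, then run relaxed spectra at 37 °C. The broad area near 7.3 ppm, P, must be added to the ordinary bound area, B. With F as free chelator, I get f = (B + P)/(F + B + P). A potassium salt spike will give me total chelator, C, and I can compare the hourly rise in f × C between gases.

Support for that one-third share is slim. I will fit P every time and check that my three areas account for the chelator loaded.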